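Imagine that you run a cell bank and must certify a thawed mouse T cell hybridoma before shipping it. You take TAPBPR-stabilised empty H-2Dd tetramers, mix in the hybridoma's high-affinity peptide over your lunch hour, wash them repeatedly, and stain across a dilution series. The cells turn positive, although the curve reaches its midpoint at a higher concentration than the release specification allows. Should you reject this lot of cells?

Examine your tetramer before blaming the cells. Even tight-binding peptides evict TAPBPR from H-2Dd slowly, and washing cannot remove chaperone that remains attached. A lunchtime incubation can therefore more than double your midpoint, although the exact penalty for your peptide is unknown.

Give the reaction a whole night at 4 °C, with ten peptide molecules per MHC monomer. After biotin blocking and washing, run a denaturing gel beside a sample given no peptide. Once the TAPBPR band near 45–50 kDa has disappeared, repeat your titration with a trusted lot of cells alongside.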